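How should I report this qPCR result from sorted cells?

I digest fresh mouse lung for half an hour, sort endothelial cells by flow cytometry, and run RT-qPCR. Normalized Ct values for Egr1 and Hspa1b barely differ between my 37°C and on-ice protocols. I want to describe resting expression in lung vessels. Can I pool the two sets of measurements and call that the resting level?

Best answer: Treating the chilled sample as the resting baseline is customary, but cold only slows transcription. Your matching Ct values could hide a response to both digests, so their origin is unresolved.

Digest with 10 mM 4-thiouridine for 30 minutes, shielded from light. Sort, extract RNA, treat with iodoacetamide and quench with DTT. Then sequence, because ordinary qPCR cannot count the T-to-C changes marking new RNA. Compare each gene's conversions per T sequenced with an unlabeled digest and, where feasible, lung labeled equally long in vivo and homogenized. Excess over both suggests induction, although whole lung differs in cell composition.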